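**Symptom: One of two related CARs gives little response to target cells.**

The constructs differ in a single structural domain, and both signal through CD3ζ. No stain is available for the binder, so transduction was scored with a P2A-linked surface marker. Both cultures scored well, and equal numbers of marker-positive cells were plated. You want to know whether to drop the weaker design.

**Possible cause:** One construct may accumulate marker but almost no CAR, which marker matching conceals. How often this happens is unknown.

**Check:** Immunoblot equal amounts of reduced lysate from both cultures and untransduced cells with an antibody against cytoplasmic CD3ζ. Look for a CAR band above the endogenous band at about 16 kDa.

**Action:** A faint or absent CAR band alongside normal endogenous CD3ζ indicates failed expression, which extra cells cannot correct. Sequence the plasmid and retest without the marker cassette before rejecting the design. In future, blot before normalizing.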